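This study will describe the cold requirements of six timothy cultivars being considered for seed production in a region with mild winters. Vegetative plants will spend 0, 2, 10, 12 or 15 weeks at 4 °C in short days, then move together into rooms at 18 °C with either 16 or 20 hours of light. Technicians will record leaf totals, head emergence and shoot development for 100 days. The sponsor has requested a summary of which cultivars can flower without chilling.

A quick reading of unchanged leaf totals could wrongly clear cultivars that need winter, because timothy's count often stays level despite a strong flowering response. Classification will therefore rest on heading dates, the proportion of all plants heading, and generative percentages for main and side tillers separately. Elongated tillers with vegetative apices will count as non-flowering. Cultivars will be cold-requiring where heading depends on chilling, facultative where chilling improves it, and unresponsive where it is equally fast and complete without. Each photoperiod will be reported separately, since 20-hour days can conceal a northern cultivar's requirement at 16.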